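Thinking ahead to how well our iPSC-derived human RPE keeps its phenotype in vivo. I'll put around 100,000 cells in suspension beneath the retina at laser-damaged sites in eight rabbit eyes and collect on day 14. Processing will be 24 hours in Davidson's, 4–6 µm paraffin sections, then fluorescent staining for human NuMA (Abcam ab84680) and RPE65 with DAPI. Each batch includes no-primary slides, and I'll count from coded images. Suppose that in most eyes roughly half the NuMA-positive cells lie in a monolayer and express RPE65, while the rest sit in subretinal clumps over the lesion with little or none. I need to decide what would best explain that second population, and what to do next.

Let's start with whether the clumps are human, because a laser lesion collects macrophages and reactive rabbit RPE, both with little RPE65. It also contains autofluorescent debris and leaked IgG, which the anti-rabbit secondary needed for a rabbit primary will bind. Our no-primary slides reveal both, provided they pass through the same clumps. To explain half our count, that background would also have to mimic nuclear staining within DAPI outlines, which is unlikely.

What those slides can't reveal is the primary binding rabbit NuMA. But each section contains thousands of host nuclei, including those in the injured choroid. If staining is confined to the monolayer and clumps, we'd need cross-reactivity that spares nearly all of them. That is possible, but a poor first explanation.

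Could processing have erased RPE65? Our positive monolayer shares the fixation and staining, and thin sections expose the clump interiors to antibody, so those effects should largely cancel. The main remaining difference is attachment, since RPE needs a substrate and polarity to maintain RPE65.

So we'd read the clumps as grafted cells that failed to integrate and have lost, or not regained, their mature phenotype. Next we'd stain adjacent sections for MITF, BEST1, cytokeratin, smooth muscle actin and Ki-67 to separate immature RPE from mesenchymal change or proliferating contaminants. A rabbit macrophage marker and a human Alu probe, checked on laser-only tissue, would confirm origin. Then we'd reduce aggregation with a better-dispersed, lower dose or delivery on a scaffold.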